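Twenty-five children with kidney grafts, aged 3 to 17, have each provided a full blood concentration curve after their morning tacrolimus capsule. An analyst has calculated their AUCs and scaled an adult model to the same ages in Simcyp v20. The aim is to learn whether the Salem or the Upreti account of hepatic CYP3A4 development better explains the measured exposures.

A swallowed dose must be absorbed (fa), survive the gut (Fg) and survive the liver (Fh), giving

AUC = dose × fa × Fg × Fh / CL.

Let g be gut activity relative to adults, with other gut properties constant. An adult Fg of about 0.2 implies

Fg ≈ 1/(1 + 4g).

Doubling g lowers Fg to 0.11, almost halving AUC. Since the data constrain only the product of Fg and Fh/CL, missing gut activity looks just like missing liver activity.

The ratio of two simulated AUCs isolates the liver only when Fg cancels. Under v20 defaults it does not, because g matures with Salem but stays at one with Upreti.

It follows that both runs need the same, explicitly entered gut curve. As the true curve is unknown, repeat the pair with maturing, flat and Upreti shapes, fixing CYP3A5 ontogeny. With FE = predicted/observed, seek a small 10^mean(|log10 FE|) and no age slope. A ranking that changes with gut shape leaves liver maturation unidentified.

This algebra cannot show that Upreti belongs in both organs. Evidence for that is sparse and conflicting, so test it against measured AUCs, peaks and troughs.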